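When does a label start contributing to the result? In yeast, the blue fluorescent tag mTagBFP2 can give internal proteins an extra rim of signal at the plasma membrane. The rim comes and goes unexplained, and can pass for relocation.

In single-molecule microscopy, a dye used to map DNA can catch the label on an added protein, inflating apparent binding. The mechanisms may differ, but each time a property of the labelled molecule is credited to the natural one.

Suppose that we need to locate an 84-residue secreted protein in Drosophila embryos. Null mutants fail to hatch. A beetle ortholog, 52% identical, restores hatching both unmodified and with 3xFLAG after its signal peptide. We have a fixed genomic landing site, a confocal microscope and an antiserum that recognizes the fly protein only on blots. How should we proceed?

Imaging will again depend on a labelled substitute, and copying the beetle design is tempting. Unlike a false rim or false binding, however, the fault might be invisible. In fungi, a tag that spares one small secreted protein can inactivate its interchangeable ortholog without changing its compartment. In flies this is a suspicion, which rescue must settle.

1. Treat each fly fusion as untested. Build 3xFLAG, shorter-tag and alternative-position versions together.
2. Compare hatching with wild type, null and untagged complement.
3. Keep the tagged beetle stock. If all fly fusions fail, image it and report it as a surrogate.
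4. Check the location by blotting wild-type fractions with the antiserum, including compartment markers and a cell-rupture control.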